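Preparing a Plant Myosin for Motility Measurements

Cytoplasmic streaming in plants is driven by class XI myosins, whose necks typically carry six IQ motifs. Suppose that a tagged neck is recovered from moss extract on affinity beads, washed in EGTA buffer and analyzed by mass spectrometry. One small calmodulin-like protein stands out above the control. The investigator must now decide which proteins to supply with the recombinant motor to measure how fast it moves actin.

Washing favors the tightest binder. Calmodulin itself may disappear from an EGTA pulldown even when it occupies most sites of the functioning motor in EGTA. Therefore, run parallel pulldowns in 1 mM calcium and 1 mM EGTA, with IQ-deleted controls. Whatever they recover, titrate calmodulin (about 0–10 µM) and the enriched protein into calcium-free gliding assays, singly and combined. Faster movement suggests empty sites. If calmodulin restores speed and surplus enriched protein reduces it, provide that protein through coexpression only, and maintain saturating calmodulin in the assay.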